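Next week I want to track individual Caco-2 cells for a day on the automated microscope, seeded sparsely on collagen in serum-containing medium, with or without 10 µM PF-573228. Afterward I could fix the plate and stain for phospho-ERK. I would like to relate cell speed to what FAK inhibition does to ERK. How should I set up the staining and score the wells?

I mustn't score only for dimming. In subconfluent Caco-2 cells in serum, this treatment can raise phospho-ERK, so that rule could reject wells where the drug worked. Findings vary between labs, which means I need to establish the direction here. I'll fix matching plates at one hour and when tracking ends, each with its own vehicle wells, and stain for phospho-ERK, total ERK, FAK-pY397 and total FAK. I'll call FAK inhibited when normalized pY397 drops, and record ERK changes in either direction before relating them to speed.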